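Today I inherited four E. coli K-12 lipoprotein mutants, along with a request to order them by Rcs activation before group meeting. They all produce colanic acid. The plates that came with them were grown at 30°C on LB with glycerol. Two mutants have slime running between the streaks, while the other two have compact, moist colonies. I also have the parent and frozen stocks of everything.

I cannot get an order from these plates. The slimy pair may simply release more polymer, while the compact pair could retain theirs and be much more activated. That possibility rests on few strains, so I will not invert the order either. Without transcripts, my slide will say "undetermined."

I need exponential and stationary cultures in matching broth at 30°C. My main worry is pouring away encapsulated cells, so I will first spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by the initial value. If cells stay up, I will check that they still do after dilution and that added parent cells sediment. I will then take RNA from whole cultures.

The ranking will come from RT-qPCR of *wza* and *rprA*, normalized to 16S rRNA and then the parent. To explain the colonies, I can divide cell-free polymer fucose by whole-culture polymer fucose, separating by centrifugation because filters can trap polymer. Finally, deleting *wcaJ* should eliminate both mucoidy and poor pelleting if colanic acid is responsible.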